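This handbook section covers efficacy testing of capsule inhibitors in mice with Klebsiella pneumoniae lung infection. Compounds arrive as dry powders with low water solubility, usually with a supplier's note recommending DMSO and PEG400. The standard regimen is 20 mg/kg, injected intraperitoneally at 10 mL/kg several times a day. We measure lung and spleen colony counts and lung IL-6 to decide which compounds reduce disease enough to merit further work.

1. Set aside the supplier's recipe and select for biological inactivity first. DMSO and PEG400 are anti-inflammatory, and both inhibit Pseudomonas aeruginosa at ordinary formulation strengths. Together they can reduce organ counts from a remote injection site. A matched control cannot restore the lost effect, since there is less disease left for the compound to treat.

2. Divide dose by dosing volume to find the concentration you must reach. Here, 20 mg/kg divided by 10 mL/kg gives 2 mg/mL.

3. Dissolve 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin in sterile water at 10–20% w/v. Add dry compound, since a DMSO stock would bring the solvent back, and stir or sonicate.

4. Check pH and tonicity, and sterile-filter once clear. Assay concentration and stability, because filtration or storage can reduce the delivered dose.

5. If the compound will not dissolve, try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil. Never give these intravenously, as they can obstruct blood vessels.

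6. Grow the challenge strain with each excipient, with the complete vehicle and in medium alone. Keep nutrients equal so that diluted broth does not mimic inhibition. Read whole curves, because an overnight endpoint can miss slowed growth.

7. Pilot the vehicle against the same volume of saline in infected mice, using the planned route, schedule and readouts. Accept it only if any shift is small beside the expected drug effect. This is the deciding check, since healthy mice have no infection for a vehicle to suppress.

8. Retain saline and vehicle groups in the main experiment so that interference remains visible. If DMSO or PEG is unavoidable, minimize total exposure and size the groups for a smaller difference.

The animal evidence comes from frequent dosing of the combined solvents in one Pseudomonas model. Klebsiella may respond differently, and the substitutes are not proven inert, so always complete steps 6 and 7.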